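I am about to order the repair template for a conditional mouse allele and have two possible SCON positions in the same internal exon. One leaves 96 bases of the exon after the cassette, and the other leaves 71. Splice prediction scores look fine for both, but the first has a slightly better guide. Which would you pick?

Picking by guide alone could yield a "knockout" that retains working protein. The cassette's donor can jump to the following exon, deleting those trailing bases from some messages before Cre and, at susceptible loci, nearly all afterwards. Losing 96 preserves the frame, so take 71 and verify an early stop.

Experience is mixed and the odds are unknown, so check your mice with and without Cre. Quantify the junction between those 71 bases and the following exon against wild type, alongside a distant junction, which can look deceptively normal. A lower local value suggests skipping.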